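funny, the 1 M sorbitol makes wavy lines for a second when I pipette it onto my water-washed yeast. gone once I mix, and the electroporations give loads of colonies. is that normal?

Yes, that's completely normal. The wavy lines are called schlieren. 1 M sorbitol has a higher refractive index than the water left around your cells, so light bends where the two meet, much like the shimmer above a hot road. Once you mix, the concentration evens out and they vanish.

Their disappearance is a handy sign that you've mixed enough, and with loads of colonies, there's nothing to change.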